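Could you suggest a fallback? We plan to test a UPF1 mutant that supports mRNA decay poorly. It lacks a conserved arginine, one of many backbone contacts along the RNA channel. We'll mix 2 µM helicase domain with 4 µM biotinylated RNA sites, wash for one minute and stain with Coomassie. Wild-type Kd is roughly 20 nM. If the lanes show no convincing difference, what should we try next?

Look first at how far your concentrations exceed what binding requires. A readout with that much reserve responds only to severe damage. Screens for bacterial secretion inhibitors meet this problem when a gene reporter misses modest compounds, probably because only a strong block dims it.

Your band could be similarly unresponsive. Even at a Kd of 200 nM, about 92% of the protein would bind before washing, and you might dismiss a tenfold defect.

Losing one contact can leave the band near wild type, however conserved the residue or sick the cells. The remaining contacts and saturation probably explain this, although findings vary between labs, so check your own mutant. Titrate each protein against trace RNA in a gel shift, from well below 20 nM into the micromolar range, and compare fitted Kd values. If those also agree, test binding to protein partners, which an exposed arginine may contact too.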